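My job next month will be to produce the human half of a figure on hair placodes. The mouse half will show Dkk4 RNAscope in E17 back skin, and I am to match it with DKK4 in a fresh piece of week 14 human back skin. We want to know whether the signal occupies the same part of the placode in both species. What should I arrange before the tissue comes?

I should design this figure around an empty human panel. Week 14 torso placodes show essentially no DKK4 by RNAscope, although other WNT targets are on. If I simply copy the mouse protocol, I won't be able to tell that result from a bad probe or a section without placodes. RT-PCR won't settle it, since skin that doesn't stain still gives a band.

So I mustn't fix everything on arrival. One piece gets fixed straight away for DKK4 with EDAR to locate placodes, plus a negative control probe. The rest goes onto filters in DMEM with 5% fetal bovine serum for about 20 hours at 37°C, half with vehicle and half with 250 ng/mL WNT3A plus 500 ng/mL RSPO2. That recipe works in week 12 scalp, so I'll start there and check that my stimulated back skin stains.

Only the uncultured piece can tell me about native expression. If its placodes are empty and the stimulated piece is positive, I'll show all three human conditions beside the mouse and write "below in situ detection in week 14 back skin."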